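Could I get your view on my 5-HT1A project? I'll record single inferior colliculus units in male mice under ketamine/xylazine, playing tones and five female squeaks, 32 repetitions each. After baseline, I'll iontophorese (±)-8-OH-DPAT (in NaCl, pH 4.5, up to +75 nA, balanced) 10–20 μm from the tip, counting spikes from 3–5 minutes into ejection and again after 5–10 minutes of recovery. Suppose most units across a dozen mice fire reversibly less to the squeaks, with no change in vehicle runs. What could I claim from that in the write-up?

The obvious reading is that activating 5-HT1A receptors dampens responses to squeaks. Recovery argues against drift or losing the unit, and the vehicle runs take care of current and pH.

What gives me pause is that 8-OH-DPAT also activates 5-HT7 receptors, and you won't know its concentration in the tissue. Could that be the real explanation? Its affinity for 5-HT1A is higher by roughly tenfold or more, and the direction fits: 5-HT1A couples to Gi/o, opening potassium channels and reducing transmitter release, whereas 5-HT7 couples to Gs and generally excites. For 5-HT7 to explain this, the weaker target would have to dominate, presumably by recruiting nearby inhibitory neurons, at most of your recording sites. That seems much less likely. Blocking the effect with WAY-100635 would be the step for a definitive receptor assignment, but your finding doesn't depend on it.

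So I think the obvious reading holds. You can write that local application of the 5-HT1A agonist 8-OH-DPAT reversibly suppresses responses to female squeaks in most sampled inferior colliculus units of anaesthetized males, consistent with 5-HT1A-mediated inhibition.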